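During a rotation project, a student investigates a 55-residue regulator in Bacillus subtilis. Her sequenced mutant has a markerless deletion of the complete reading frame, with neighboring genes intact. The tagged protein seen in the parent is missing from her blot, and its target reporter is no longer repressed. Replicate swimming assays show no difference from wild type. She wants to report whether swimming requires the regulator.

Question 1. When can a missing band conceal surviving activity?

It can do so when an early stop leaves a working peptide that ends before the tag. Tagging that peptide may inactivate it, so the untagged allele needs comparison with a true null.

Question 2. Could that explain her result?

It could not, because she removed the complete reading frame. Her strain already makes no peptide.

Question 3. What should she report?

She should present the swimming measurements with their uncertainty and conclude that the regulator is dispensable for swimming under her assay conditions.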